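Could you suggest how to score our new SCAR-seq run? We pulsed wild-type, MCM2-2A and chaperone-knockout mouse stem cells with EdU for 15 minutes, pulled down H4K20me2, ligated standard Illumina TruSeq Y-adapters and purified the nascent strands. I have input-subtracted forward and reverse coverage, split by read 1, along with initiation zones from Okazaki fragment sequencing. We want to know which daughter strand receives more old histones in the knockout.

Use the ordinary partition score, **(F − R)/(F + R)**, with your forward coverage as F and reverse coverage as R. Its sign needs reversing when reads represent the nascent strand's complement, as reported for IDT xGen UDI-UMI libraries. You used standard TruSeq adapters, so read 1 should match the nascent strand and no reversal is called for.

Average the score around your initiation zones. A trough on the left and a peak on the right indicate leading-strand preference, which your MCM2-2A sample should display. Read the knockout the same way, taking the opposite shape as lagging-strand preference.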